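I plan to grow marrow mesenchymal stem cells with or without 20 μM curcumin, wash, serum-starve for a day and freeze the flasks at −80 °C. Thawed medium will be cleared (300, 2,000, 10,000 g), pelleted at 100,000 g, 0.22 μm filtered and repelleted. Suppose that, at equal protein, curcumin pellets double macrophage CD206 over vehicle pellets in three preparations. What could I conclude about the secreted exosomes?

I keep coming back to what is in the flasks when they enter the freezer. As written, the medium has not been removed, so it freezes and thaws on top of the cells. Without cryoprotectant, most of those cells will rupture, releasing cytosol, ribosomes, organelle fragments and vesicles from inside endosomes that were never secreted. Torn membranes will also reseal into new small vesicles.

Would the purification remove that material? The clearing spins take out nuclei, large debris and most mitochondria, but small membrane vesicles and large protein complexes stay suspended at 10,000 g, pass a 0.22 μm filter and pellet at 100,000 g. Repelleting just collects them again. The contamination would need to be minor for the result to describe exosomes, yet a day's secreted vesicles amount to roughly a percent or less of the cells' protein. If even a few percent of cellular protein reached the pellet, it would match or swamp them. Particle sizing and CD63 or CD81 staining could still look convincing, because cellular membranes carry those markers too.

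I also wonder about curcumin retained in cell membranes after washing. Little may remain after another day, but lysis gives it a direct route into the pellet, along with every intracellular component that treatment has changed. Equal protein dosing cannot separate these contributions, and three preparations would reproduce the same mixture.

I could therefore conclude only that small particulate material from freeze-thawed, curcumin-treated cultures raises CD206 more than the vehicle equivalent. The doubling could not be assigned to secreted exosomes. I would collect the medium from live cells, check their viability, and run at least the 300 and 2,000 g spins before freezing the supernatant. If the doubling persists in those preparations, with vesicle markers enriched and calnexin or GM130 depleted, it would support an effect of secreted small vesicles.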